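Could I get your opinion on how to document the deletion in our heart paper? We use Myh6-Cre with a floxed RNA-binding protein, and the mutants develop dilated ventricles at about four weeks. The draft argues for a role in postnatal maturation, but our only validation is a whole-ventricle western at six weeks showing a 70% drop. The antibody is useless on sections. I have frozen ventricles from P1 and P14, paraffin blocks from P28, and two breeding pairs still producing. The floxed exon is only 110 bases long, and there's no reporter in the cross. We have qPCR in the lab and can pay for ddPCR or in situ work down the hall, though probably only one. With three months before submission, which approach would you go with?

I would pay for in situ, specifically BaseScope, and establish timing with your own qPCR. The 70% drop is plausible for complete myocyte deletion, given the other cells in a ventricle, but it postdates the dilation, and ddPCR would only give another bulk average.

1. Run RT-qPCR on P1 and P14 ventricles, ideally four to six per genotype, with one primer inside the floxed exon. Compare with an amplicon elsewhere in the transcript, and sequence a product spanning the deletion to confirm the predicted junction.
2. Save part of each sample for a western. Protein loss before dilation is your most important evidence, and substantial loss by P1 would mean you cannot exclude an embryonic contribution.
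3. Order the probe now, since 110 bases suits BaseScope but is too short for standard RNAscope. Check RNA quality in the P28 blocks with control probes, then score myocyte signal blind in three or four hearts per genotype, using non-myocytes as internal positives.
4. Collect fresh P14 hearts from your breeders, fixed for about 24 hours in formalin, in case the blocks fail.

If the probe disappoints, isolate cardiomyocytes from those litters for qPCR and western. Include Cre-only hearts in the phenotyping if you can, because Myh6-Cre can itself cause cardiomyopathy, although usually in older mice.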